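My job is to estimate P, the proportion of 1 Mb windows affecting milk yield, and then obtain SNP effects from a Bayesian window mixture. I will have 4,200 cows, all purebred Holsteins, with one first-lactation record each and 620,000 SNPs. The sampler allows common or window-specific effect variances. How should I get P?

Breed mixture can't confound this, since there is only one breed. What bothers me is having about 150 candidate predictors per observation. With that much freedom, even an empty block of predictors can look useful, probably by matching residual noise. Here the blocks are windows, so a common-variance fit could admit nearly all of them, and I would report effects almost everywhere. Two chains could agree on that.

Separate variances would let a window fall silent through either exclusion or a tiny variance, leaving P about where I started it.

Causal loci stay put whichever markers I use, so I'll estimate P on 50,000 evenly spaced SNPs with a common variance, expecting ten SNPs per included window. Chains will start at 0.04 and 0.4, and I'll distrust estimates that track those values or approach one. As the support is only from simulation, I'll also test recovery of a known P on these genotypes. Then I'll fix P at the pilot's posterior mean and fit all SNPs, expecting two per included window and recalculating the variance prior.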